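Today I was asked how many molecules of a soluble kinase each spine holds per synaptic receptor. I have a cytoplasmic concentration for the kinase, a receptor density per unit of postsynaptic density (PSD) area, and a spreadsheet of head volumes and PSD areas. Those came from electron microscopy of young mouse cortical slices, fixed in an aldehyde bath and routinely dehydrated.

My numerator depends on head volume and my denominator on PSD area. This processing can contract heads yet leave PSDs intact, so straight multiplication could give little more than half the true ratio. Expanding everything would wrongly add receptors.

I will provisionally count kinase as concentration × measured volume × 1.81 × Avogadro's number, where 1.81 corresponds to about 1.22 in diameter. Receptors remain density × measured PSD area. Since the evidence is mixed, I will show the uncorrected ratio too and check each structure against high-pressure-frozen tissue.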